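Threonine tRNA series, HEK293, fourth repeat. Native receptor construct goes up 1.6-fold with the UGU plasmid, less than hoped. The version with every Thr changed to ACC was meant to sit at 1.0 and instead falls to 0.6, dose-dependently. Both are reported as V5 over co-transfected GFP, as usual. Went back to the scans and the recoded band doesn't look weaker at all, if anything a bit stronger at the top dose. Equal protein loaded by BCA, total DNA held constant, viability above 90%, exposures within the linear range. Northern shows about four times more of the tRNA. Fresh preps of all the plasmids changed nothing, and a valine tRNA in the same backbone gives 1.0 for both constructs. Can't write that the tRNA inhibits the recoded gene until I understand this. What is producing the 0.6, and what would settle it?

Most likely the threonine tRNA is raising your GFP. Threonine tRNAs are scarce in HEK293, and extra UGU tRNA can boost even EGFP, which uses almost entirely ACC. Its modified wobble U may read ACC, though that is uncertain, so your recoded receptor may respond too. An unchanged V5 band over 1.7 times more GFP gives 0.6, which would make the native increase about 2.7-fold.

1. Requantify V5 and GFP separately on your existing scans. GFP rising with dose, but not with valine, would explain the ratio.
2. Titrate the tRNA on GFP without the receptor, keeping valine as a control. Switching to an all-ACC GFP won't ensure a neutral reference.
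3. Repeat with both receptors, normalizing to total protein and measuring receptor and GFP mRNAs against an endogenous reference by RT-qPCR after DNase treatment. More protein per mRNA indicates translation, while more mRNA suggests delivery, transcription or stability.

Meanwhile, report V5 and GFP separately per total protein, and compare the sizes of the two receptors' responses. Your bands give no evidence of inhibition.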